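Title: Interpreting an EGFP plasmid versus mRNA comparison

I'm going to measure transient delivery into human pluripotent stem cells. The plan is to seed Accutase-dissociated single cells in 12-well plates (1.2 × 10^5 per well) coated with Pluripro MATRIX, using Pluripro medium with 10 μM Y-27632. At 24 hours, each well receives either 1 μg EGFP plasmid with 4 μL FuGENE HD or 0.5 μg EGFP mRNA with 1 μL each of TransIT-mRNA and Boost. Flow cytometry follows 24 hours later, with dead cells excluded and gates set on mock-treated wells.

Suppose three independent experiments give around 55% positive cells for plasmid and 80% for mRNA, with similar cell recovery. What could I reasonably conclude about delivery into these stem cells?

The first consideration is whether the cells scored are still pluripotent, since dissociation and transfection both impose stress. They spend only 48 hours as a newly seeded culture, however, on a matrix and in a medium intended to maintain pluripotency, and Accutase with Y-27632 is routine handling for such cells. Loss of pluripotent identity generally takes days even under deliberate induction. For differentiated cells to account for 55% or 80% positivity, most of the culture would have to convert within two days under maintenance conditions. That is implausible for a healthy starting culture, and a small differentiated minority would barely move either figure.

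A second consideration is selective loss, because excluding dead cells could flatter a toxic reagent. Raising 55% to 80% purely by losing negative cells would require losing about 30% of the whole population. Similar recovery argues against that, and mock-based gates account for background fluorescence.

Timing also matters to what is being measured. The mRNA can be translated as soon as it reaches the cytoplasm, whereas plasmid must enter the nucleus and be transcribed, so plasmid expression may peak later. These cells divide quickly, giving plasmid ample opportunity for nuclear entry within 24 hours. A later reading might change the gap somewhat, but would not invalidate the comparison at the chosen time.

The reasonable conclusion is that both protocols deliver functional nucleic acid efficiently to these stem cells, and that the mRNA protocol yields more expressing cells at 24 hours, by about 25 percentage points or roughly 1.45-fold, with no evident penalty in recovery relative to plasmid. This applies to each cargo with its own reagent and dose, and does not rank physical uptake, expression per cell or duration. For transient expression in the largest fraction of cells at one day, the mRNA protocol is the better choice.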